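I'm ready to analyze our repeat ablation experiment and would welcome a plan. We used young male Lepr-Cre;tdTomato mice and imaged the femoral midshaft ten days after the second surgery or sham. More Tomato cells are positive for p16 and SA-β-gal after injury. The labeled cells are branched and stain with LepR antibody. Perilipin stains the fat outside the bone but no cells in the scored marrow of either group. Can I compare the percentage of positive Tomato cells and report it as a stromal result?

Yes, you can. Pooled reporter counts mislead when injury fills the marrow with adipocytes that inherit the label and get scored as stroma. Your scored marrow has no perilipin-positive cells, and the fat outside the bone shows that the stain worked. With LepR confirming the labeled cells' identity, the ordinary analysis is appropriate.

For each marker, divide positive Tomato cells by all Tomato cells in matched midshaft regions. Score blind to treatment, keep thresholds the same across groups, and combine fields to give one value per mouse. Compare injured and sham animals, showing the individual values and the difference with its confidence interval. Include Tomato cells per marrow area so that readers can see whether the population also changed in size.

If the comparison supports an increase, report that repeated ablation raised senescence-associated markers in LepR-positive stromal cells of the midshaft in these males at day ten. Calling the cells functionally senescent would take further evidence, such as lasting growth arrest. Any claim about regenerative capacity should rest on colony formation and osteogenesis assays.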